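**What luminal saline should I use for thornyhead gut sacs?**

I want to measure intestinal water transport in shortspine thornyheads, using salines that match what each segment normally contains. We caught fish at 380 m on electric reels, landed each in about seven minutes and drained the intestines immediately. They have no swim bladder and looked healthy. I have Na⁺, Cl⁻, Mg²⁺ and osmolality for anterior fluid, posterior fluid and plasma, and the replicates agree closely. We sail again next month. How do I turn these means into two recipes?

**Best answer**

Get resting values before weighing any salts. Dragging a fish upward that fast probably forces seawater into its intestine, even without a swim bladder. Anterior Na⁺, Cl⁻ and osmolality rise while Mg²⁺ is diluted, which looks like progressive absorption along the gut. Your recipes would build that disturbance into every transport measurement. Close replicates cannot exclude it, because every fish had the same ride.

1. Next month, put most fish straight into aerated seawater at bottom temperature. Dissect the others on deck as a capture-affected comparison.
2. Keep the live fish quiet at that temperature. Roughly nine days to seven weeks is workable, but nobody knows the minimum, so sample on several dates and look for a plateau.
3. Stop feeding and handling at least four days before sampling. Note gut contents in both groups, since their feeding differs too.
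4. Draw blood, euthanise, and drain each segment separately. Remove solids and analyse both groups identically.
5. Test group, segment and their interaction, with fish as a random effect.
6. Compare each fish's gut osmolality with its plasma. They should nearly match at rest. An anterior excess around 100 mOsm/kg, with high Na⁺ and low Mg²⁺, points to seawater. You can check your existing data today.
7. Estimate the seawater fraction from anterior Na⁺ as (deck − recovered)/(seawater − recovered).
8. Base the salines on the recovered plateau values, and confirm their osmolality.

The choice of fish matters far more than fine adjustments to the recipe. A mixture containing just one fifth seawater can have several times the resting Na⁺, and its extra osmolality would oppose the water uptake you want to measure.

This plan requires fish that survive the ascent. They also recover at surface pressure, so state that a real effect of depth remains possible.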